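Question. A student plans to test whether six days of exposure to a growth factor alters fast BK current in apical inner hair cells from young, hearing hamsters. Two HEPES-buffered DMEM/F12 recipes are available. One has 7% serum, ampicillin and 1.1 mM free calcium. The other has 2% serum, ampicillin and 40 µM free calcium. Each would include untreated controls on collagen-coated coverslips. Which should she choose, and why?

Model answer. The experiment assumes that an adult property will persist for days in an artificial fluid. Some such properties last only while the cell receives a particular input. If the fluid silences that input, treated and control cells can both lose the property, leaving nothing to compare.

In inner hair cells, current through transducer channels open at rest helps maintain maturity. Millimolar calcium closes most of these channels, whereas the low calcium of endolymph leaves more open. With the first recipe, BK may approach zero in both groups, and a factor that really reduces it would seem inactive.

The known case is the post-hearing gerbil. Its apical cells can be recorded for at least eight days with either serum level, but ordinary calcium leads to loss of fast BK by about day 5 and the return of the immature inward rectifier I_K1. About 40 µM calcium helps preserve BK. She should therefore choose the second recipe.

Neither survival nor this timing can be assumed for hamsters. She should first compare untreated six-day cultures in both recipes with acute tissue, measuring near −25 mV, 0.7–1 ms after stepping from −84 mV. If hamsters behave like gerbils, the second recipe should retain more of this early current.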